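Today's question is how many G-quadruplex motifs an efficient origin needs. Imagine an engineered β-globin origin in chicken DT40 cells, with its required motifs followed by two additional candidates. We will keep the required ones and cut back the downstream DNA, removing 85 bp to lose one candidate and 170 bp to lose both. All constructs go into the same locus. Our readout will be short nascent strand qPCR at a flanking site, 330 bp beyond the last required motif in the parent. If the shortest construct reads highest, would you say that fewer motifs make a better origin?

A specialist would notice that each cut removes DNA between the retained motifs and the amplicon. As the motif count falls, our measuring point moves from 330 bp to 245 bp and then to 160 bp. We are changing two things together.

That matters because a shortened β-globin origin in these cells reads about twice as strong near 150 bp from its last required G4 as it does a little under 200 bp further out. The origin is the same in both cases, and only the amplicon differs. A boost of that sort could make our extra motifs look inhibitory, or hide a real loss and make them look dispensable. Either way, we would get the number wrong.

So how do we set it up? First, fix your landmark. Take the last required G4, which all three constructs retain, and count 3′ along the G-rich strand to the amplicon on each edited sequence. Do not switch to whichever candidate happens to be last.

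Second, and this is the heart of it, restore the measuring distance. Keep the original primers for the parent. Move the amplicon about 85 bp further into the flank for the first deletion and about 170 bp for the second. All three now lie near 330 bp, which takes away most of the gain due to proximity.

Third, calibrate each pair on genomic DNA from the matching cell line, or a more efficient pair could fool you just as position did.

Could you skip the new primers and divide by two? No, that figure describes two positions on one shortened origin and is not a conversion rule. Our design does assume that initiation stays in place relative to the retained motifs, so leave strand switches, which can move it, out of this series. Then plot the matched readings against motif number, and use that plot to decide how many motifs to keep.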